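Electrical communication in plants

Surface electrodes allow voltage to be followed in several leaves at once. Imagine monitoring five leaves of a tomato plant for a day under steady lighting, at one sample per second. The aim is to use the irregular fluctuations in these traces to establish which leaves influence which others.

Membrane responses can be nonlinear, so begin with partial mutual information on mixed embedding (PMIME). Estimate information by nearest neighbours, extend the usual 5-sample maximum lag to cover travel between leaves, and treat all nonzero values as links. Set the result beside partial directed coherence (PDC), assessed at p < 0.05 against 100 phase-shuffled surrogates.

PDC alone risks more than omissions. When one driver in a five-channel simulation acts quadratically on two others, many absent links pass its significance test, whereas PMIME remains largely accurate.

Laboratories report mixed results, and the effect needs checking in plants. Generate about 100 datasets matching your channel number, duration and spectra, including two plausibly strong quadratic links from one leaf, alongside linear controls. Count false and missed connections. PDC remains usable for linear links if false ones are rare in both versions. Otherwise, test whether standardisation and iterative amplitude-adjusted surrogates repair it without erasing true linear links.

Leave the network unresolved if both methods fail or nonlinear coupling is band-limited. Where PDC alone remains unreliable, use PMIME.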